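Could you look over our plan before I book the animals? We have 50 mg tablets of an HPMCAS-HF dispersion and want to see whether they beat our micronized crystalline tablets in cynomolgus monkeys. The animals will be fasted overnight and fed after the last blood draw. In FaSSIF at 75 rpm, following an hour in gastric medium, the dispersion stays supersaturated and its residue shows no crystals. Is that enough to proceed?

Yes, go ahead and book them. This polymer becomes a particular concern when monkeys are dosed with food. Their intestinal pH can then fall to 5.0–5.5, where the matrix stays undissolved and the drug may crystallize, so a good curve in standard fed medium can conceal low, late exposure. Your animals remain fasted through sampling, which makes FaSSIF the appropriate medium, and you have already checked the gastric step. Compare the two tablets at equal doses in your usual crossover, and judge them on AUC and Cmax.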